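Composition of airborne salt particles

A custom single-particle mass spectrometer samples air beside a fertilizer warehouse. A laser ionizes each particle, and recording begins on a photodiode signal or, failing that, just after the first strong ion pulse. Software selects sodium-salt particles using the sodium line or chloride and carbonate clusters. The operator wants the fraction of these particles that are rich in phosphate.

The fallback trigger can remove the sodium line. Chloride and carbonate particles still pass selection through their clusters, but phosphate particles may fail, as they apparently do in Cassini's dust spectra. Confirm this untested possibility by cropping complete records just after Na⁺ and reclassifying them. If phosphate is selectively lost, take both numerator and denominator from photodiode-triggered records, assuming that all subtypes fire the photodiode equally readily. Where those records make up a third of the class, pooling modes can understate phosphate about threefold, however strong its peaks.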